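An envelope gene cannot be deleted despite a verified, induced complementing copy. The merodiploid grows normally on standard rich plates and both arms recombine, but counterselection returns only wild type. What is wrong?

My first suspect is the counterselection medium. The merodiploid still has its native gene, so normal growth on rich plates doesn't show that the complement works. If you use sacB, sucrose plates often lack salt and are incubated cooler, which can kill a partly complemented envelope mutant.

These are the causes I'd consider, in order:

- The plates may be too harsh. Include inducer during both outgrowth and counterselection, restore normal salt, and try 5 to 10 mM magnesium to stabilize the envelope. Salt can weaken sacB selection, so patch for loss of the vector marker. Also try minimal medium with inducer for every liquid and plate step, since construction can fail on a medium that suits the finished strain. Caulobacter OpgH depletion strains, for example, should be built in minimal M2G, although they then grow normally in rich PYE with inducer. PYE's low osmolarity is the likely but unproven reason, and your gene may differ, so run both media in parallel.
- The complement may be expressed at the wrong level or be inactive. Both too little and too much envelope protein can kill. Titrate the inducer, or use an untagged single copy under its native promoter, checking that the start codon and any signal peptide are right.
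- The deletion may disrupt an essential neighbor. Make it in frame, retain roughly 10 to 30 codons at each end, and look for overlapping genes or internal promoters. If necessary, supply the downstream genes too.
- The mutants may simply be slow. Shorten the nonselective outgrowth, incubate plates two days longer, and screen the smallest colonies.

For the quickest test, before picking more colonies from the same plates, take one integrant from each arm, then grow out and plate on your current, gentler and minimal media at three inducer levels. Screen about 48 colonies from the most promising conditions, using primers outside the homology arms. Internal primers will detect the complement and make a real deletion look wild type, so if you used those, rescreen your existing colonies first.

Rescue by medium points to envelope stress or growth rate, while rescue by inducer points to dosage. If neither works, try introducing an early stop codon, since success would suggest that the deleted DNA itself matters.

As a fallback, select directly for a marked, nonpolar replacement, or deplete the protein by swapping the native promoter for an inducible one.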